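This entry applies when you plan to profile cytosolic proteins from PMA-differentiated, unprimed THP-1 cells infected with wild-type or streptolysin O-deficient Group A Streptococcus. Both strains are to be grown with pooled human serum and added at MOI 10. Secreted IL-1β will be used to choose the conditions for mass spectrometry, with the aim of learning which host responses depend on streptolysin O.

The detail to notice is that every inoculum is opsonized. These macrophages take up more of at least one streptolysin O mutant than of wild type, yet release less IL-1β. Serum drives that mutant's uptake higher and largely removes the difference in release, so your pilot could make the protein look irrelevant.

**Check the loads.** Add unopsonized arms for both strains. After 30 minutes of infection, apply 100 µg/mL penicillin and 50 µg/mL gentamicin for 1 hour. Wash four times, lyse in 0.025% Triton and plate. Keep sister wells in antibiotics for later IL-1β and survival measurements.

**Test any mismatch.** Extra bacteria might compensate for weaker induction, but serum could also change signalling. Compare at matched intracellular loads, or use cytochalasin D against vehicle in every arm and verify the block. Invoke uptake only if matching changes the strain comparison or blocking lowers release.

**Choose the samples.** Submit both opsonized and unopsonized infections for profiling, each with its measured load, and include load-matched samples wherever the counts diverge.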